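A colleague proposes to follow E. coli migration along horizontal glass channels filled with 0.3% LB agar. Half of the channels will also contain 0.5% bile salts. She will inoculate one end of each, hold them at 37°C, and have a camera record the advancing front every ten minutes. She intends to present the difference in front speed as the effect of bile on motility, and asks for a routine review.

A front moving through agar reports on the medium and the bacteria together. Bile salts in this range can make 0.3% LB agar softer, and halos on plates can grow wider. Her channels hold the same material, so she should be prepared for faster fronts that exaggerate any motility response. Reduced resistance is one candidate for such an increase, alongside wetting and a change in swimming, and frequent photographs cannot choose among them. I recommend these steps.

1. Cast both media without cells, to equal depths in identical dishes, and bring them to 37°C.
2. Lay identical small beads on several samples of each and measure their descent after the same time. If the media agree, equal agar is appropriate.
3. If the bile medium is softer, try small additions above 3 g/L, keeping bile at 0.5%, until bead descent matches the control. Front speed must play no part in this choice, or the adjustment will cancel the effect under study.
4. Fill channels with control medium, the original bile medium and any matched medium. Inoculate them from one culture and record them together.
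5. Determine growth rates in LB with and without 0.5% bile salts.
6. Film cells in those broths and calculate swimming speed and motile fraction. This maintains exposure without a gel, though it omits the chemotaxis that helps drive a front.

If a faster front falls back to control speed in matched channels, I would favour softening as the explanation. If its lead survives intact, I would abandon that view, while still counting wetting as a contender. What would persuade me of increased motility is a surviving lead together with faster or more numerous swimmers in broth, and no growth advantage sufficient to explain it.

She should do the bead comparison before filling any channels, and describe her measurement as front migration until that evidence is in hand.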